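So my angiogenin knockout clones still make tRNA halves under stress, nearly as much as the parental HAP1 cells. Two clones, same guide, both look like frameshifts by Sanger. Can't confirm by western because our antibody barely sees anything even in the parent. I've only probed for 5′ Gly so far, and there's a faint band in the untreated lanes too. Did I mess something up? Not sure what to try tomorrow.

You probably didn't mess anything up. Angiogenin knockout cells can keep making stress-induced halves, because other nucleases, including RNase 1 and RNase L, can cut tRNA. A faint 5′ Gly band in untreated cells is also normal.

Tomorrow, strip and reprobe your blot for another 5′ half, such as Ala, and a 3′ half, since dependence may differ between tRNAs. Quantify each against its full-length tRNA. If they all persist, redundancy is my best bet. Check which candidates your cells express and knock those down, starting with RNase L if your stress involves double-stranded RNA.

Next, exclude cleavage during harvest. Wash off serum, which carries RNases, and lyse directly in TRIzol on the plate. Spike an intact foreign tRNA transcript into the lysate. If it gets cut, replace your reagents and shorten handling.

Residual angiogenin is less likely, but one guide could give both clones the same escape route. Check that the traces are clean, since HAP1 cells often become diploid, and that the frameshifts disrupt the mature protein before its last catalytic histidine. Normal mRNA levels wouldn't mean failure, because the single coding exon should escape nonsense-mediated decay.

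I'd skip further westerns and try an ELISA on concentrated conditioned medium, as angiogenin is secreted. If doubt remains, delete the whole coding region with two guides.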